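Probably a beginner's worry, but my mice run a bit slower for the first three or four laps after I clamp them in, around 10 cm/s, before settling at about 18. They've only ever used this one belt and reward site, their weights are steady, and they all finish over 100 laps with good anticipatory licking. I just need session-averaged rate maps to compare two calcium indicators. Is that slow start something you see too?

A few slow laps at the start are common in head-fixed mice, and nothing you describe suggests a problem. They are most likely settling after being handled and clamped. Steady weights, more than 100 laps and good anticipatory licking are what you want from a trained animal.

Three or four laps are only a few percent of the session, so they will barely affect an averaged map. You can keep them or drop the first five from every session, provided you use the same rule for both indicators.

For the maps, I'd exclude frames below about 2 cm/s, use bins of 2 to 5 cm, divide the activity in each bin by the time spent there, and smooth lightly. Check that typical running speed is similar between groups, because a slow indicator smears fields further along the belt in a faster mouse. At 18 cm/s, a half-second decay corresponds to 9 cm. Otherwise, carry on as you are.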